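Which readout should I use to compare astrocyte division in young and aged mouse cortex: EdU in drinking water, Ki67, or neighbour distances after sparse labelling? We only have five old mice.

Use EdU in the drinking water. Cortical astrocytes divide so rarely in adults that you need to accumulate events over weeks. Ki67 would give mostly zeros, and neighbour distances are indirect, since close pairs may date from development or chance labelling. Sisters born postnatally can stay side by side after proliferation has ended. Whether they remain so into old age is uncertain, so count a pair as a new division only if it carries EdU.

I'd give both ages 0.2 mg/ml for four weeks, in light-protected bottles changed every two to three days. Track water intake and body weight, because exposure may differ with age and prolonged EdU can be toxic. Pilot the whole protocol in young mice before committing the old ones.

Identify astrocytes with Sox9 and exclude Sox10-positive cells in confocal stacks. Most EdU-positive cells will be oligodendrocyte lineage cells or microglia, so even occasional misassignment could swamp your signal. Those cells also confirm that EdU reached the cortex.

Count several thousand astrocytes per animal, blind to age, and treat each mouse as one replicate. Five old mice will reveal only a large difference, so report confidence intervals and add a few extra young controls of the same sex and strain.

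Stain spare sections for Ki67, which becomes the better choice if you are studying a burst of division after injury. If drinking proves uneven in the pilot, an osmotic minipump gives steadier dosing, at the cost of surgery.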